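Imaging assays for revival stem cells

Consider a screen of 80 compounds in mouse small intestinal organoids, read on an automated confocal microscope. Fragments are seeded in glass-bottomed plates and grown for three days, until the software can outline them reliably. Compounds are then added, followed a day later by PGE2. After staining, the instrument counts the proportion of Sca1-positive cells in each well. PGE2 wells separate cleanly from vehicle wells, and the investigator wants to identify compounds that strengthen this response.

The dosing schedule should be moved forward. YAP, the driver of the revival state, switches on spontaneously for about the first 72 hours of culture and then subsides. A compound that only prolongs this activity may potentiate PGE2 when given on Day 1 and appear inert on Day 3. Because PGE2 itself acts at either age, clean control separation cannot reveal the loss.

Seed on Day 0, apply compound or vehicle on Day 1, renew with or without PGE2 on Day 2, and fix all wells on Day 3. The organoids need to be easy to outline only when they are imaged. Include 500 µM melatonin as a reference enhancer. Within each biological replicate, score the Sca1-positive percentages as (combination − PGE2 alone) − (compound alone − vehicle), and pursue consistently positive scores.

Evidence for this timing effect is limited to melatonin at high concentration, and direct YAP activators may work later. Check the window by imaging nuclear YAP in untreated wells daily through Day 4, and retest late-dosed negatives early before rejecting them.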